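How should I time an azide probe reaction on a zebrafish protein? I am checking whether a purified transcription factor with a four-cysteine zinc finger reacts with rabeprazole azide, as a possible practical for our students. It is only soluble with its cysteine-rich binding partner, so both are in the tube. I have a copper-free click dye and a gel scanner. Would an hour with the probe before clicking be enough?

Ten minutes should do, and the important change is to add N-ethylmaleimide (NEM) together with the probe. The adduct is a disulfide, so exposed thiols can remove it or carry it onto the partner. Blocking them afterwards is too late. NEM caps these thiols, whereas zinc-bound cysteines mostly escape it and still take up probe.

Put the protein in pH 7.5 buffer without reductant or chelator. Add fresh NEM and 2 µM final azide simultaneously, wait 10 minutes at room temperature, click immediately and run a non-reducing gel. The benefit is not well established across proteins, so try 0, 1, 10 and 50 mM NEM and take the lowest dose giving crisp, selective labelling.

Use the non-activatable thioether probe as your negative control, since the NEM lane should stay bright. Also check that the intact mass gain from NEM alone, divided by 125 Da, is near the number of non-ligand cysteines. An easily alkylated finger will not suit this approach. High doses can damage other fingers too, so have students score detection only.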